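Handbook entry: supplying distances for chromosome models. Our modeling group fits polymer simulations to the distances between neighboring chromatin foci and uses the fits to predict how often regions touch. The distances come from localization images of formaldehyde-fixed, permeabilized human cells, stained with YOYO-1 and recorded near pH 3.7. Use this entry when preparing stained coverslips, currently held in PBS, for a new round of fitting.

Abruptly acidified nuclei lose roughly 40% of their volume within minutes, even without salt, so fitted models would overpredict contacts.

1. Seal cells in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, freshly mixed because aged buffer is already acidic.
2. Wait three to five hours for about pH 3.7, monitored in a spare sample, because slow acidification reduces distortion and improves localization data.
3. Compare confocal volumes of the same nuclei before and afterward, because evidence across cell types is thin.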